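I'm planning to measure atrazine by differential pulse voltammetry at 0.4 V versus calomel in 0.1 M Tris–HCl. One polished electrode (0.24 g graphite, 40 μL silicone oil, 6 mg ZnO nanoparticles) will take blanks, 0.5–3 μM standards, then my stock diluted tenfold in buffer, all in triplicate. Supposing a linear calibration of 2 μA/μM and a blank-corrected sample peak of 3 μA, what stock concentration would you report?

I'd report 15 μM atrazine in the stock. The diluted sample is 3 μA divided by 2 μA/μM, or 1.5 μM, taking the blank-corrected calibration through zero, and the tenfold dilution brings that to 15 μM. That is about 3.2 mg/L, comfortably within atrazine's solubility in water.

The reading sits well inside your 0.5–3 μM range, so there is no extrapolation. The sample is also just your stock diluted in the same buffer as the standards, so their slope should apply to it.

Since the sample goes last on a single surface, I do wonder whether oxidation products or deteriorating ZnO could have lowered the sensitivity by then. That would make 15 μM an underestimate. But to matter, the loss would have to be substantial over a fairly short run at micromolar concentrations, and the electrode will already have been through all the triplicate standards. Progressive fouling on that scale should make successive repeats fall and flatten the top of an ascending calibration. You are supposing a straight line, and the sample adds only three more scans at a mid-range concentration. There is no good reason for a surface that held up through the standards to fail just then, so I wouldn't adjust for it.

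Convert each of the three sample peaks separately, and quote the mean of 15 μM with their standard deviation, also multiplied by ten.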